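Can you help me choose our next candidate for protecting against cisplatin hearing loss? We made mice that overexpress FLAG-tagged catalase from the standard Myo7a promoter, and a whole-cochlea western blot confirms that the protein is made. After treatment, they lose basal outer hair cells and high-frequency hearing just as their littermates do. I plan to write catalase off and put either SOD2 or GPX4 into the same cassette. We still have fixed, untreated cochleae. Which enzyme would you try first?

Retest catalase first, because the dying cells probably never made your transgene. That promoter copies only the canonical Myo7a isoform's pattern and is essentially silent in basal outer hair cells, which apparently start the gene elsewhere. Strong expression in inner hair cells, with a little in apical outer hair cells, would explain your blot.

Stain your spare cochleae for FLAG, examining the basal outer rows. Then replace the cassette with CAG, a floxed stop, catalase and polyA, activated by Atoh1-Cre. Confirm expression in those rows before judging any enzyme.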